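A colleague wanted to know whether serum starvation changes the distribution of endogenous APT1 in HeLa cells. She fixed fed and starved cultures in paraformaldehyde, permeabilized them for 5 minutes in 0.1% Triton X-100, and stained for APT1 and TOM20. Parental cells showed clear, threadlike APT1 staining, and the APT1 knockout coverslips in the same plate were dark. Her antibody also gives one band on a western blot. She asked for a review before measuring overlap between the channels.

She can go ahead with the images she has. The time to change an APT1 protocol is when the endogenous protein appears on a blot but gives no specific staining, probably because its epitope is masked. Permeabilization is then replaced with denaturing antigen retrieval: 30 minutes in 5% SDS in Tris-EDTA at pH 9.0, followed by 5 minutes at 95°C. That can uncover a mainly mitochondrial signal, although results between labs are mixed and each needs its own depletion check.

Here, ordinary staining already gives a signal that is absent from the knockout. Her antibody is reaching its epitope, so hot SDS would risk cell loss and protein extraction for no clear gain.

She should keep the Triton protocol, use the knockout to estimate background, and measure overlap with TOM20 cell by cell. Imaging settings should match between fed and starved cultures, with knockout coverslips included in each independent repeat. She need not look for the Golgi and plasma membrane pattern, which appears to come from fluorescent protein tagging.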